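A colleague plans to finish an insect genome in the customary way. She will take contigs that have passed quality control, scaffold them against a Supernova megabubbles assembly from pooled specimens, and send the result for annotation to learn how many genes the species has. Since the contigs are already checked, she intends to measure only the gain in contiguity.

The contigs' quality does not vouch for the scaffolds. In one weevil species, SSPACE-LongRead with such a guide falsely duplicates most BUSCO genes and inflates gene counts, so her insect needs checks of its own.

She should instead make her reference from a single pseudohap2 pseudo-haplotype of one specimen. Extra alleles can survive there too, so she should examine BUSCO duplication, look for half-depth regions, and compare length with that specimen's k-mer estimate. If alleles remain, she should run Purge Haplotigs. She should repeat the checks after purging or scaffolding, and annotate once they pass.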